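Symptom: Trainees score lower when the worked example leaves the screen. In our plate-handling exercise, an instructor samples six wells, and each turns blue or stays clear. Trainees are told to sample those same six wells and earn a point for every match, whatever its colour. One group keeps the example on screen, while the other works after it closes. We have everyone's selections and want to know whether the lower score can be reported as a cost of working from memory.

Yes, it can. That reading becomes risky when people should repeat only a demonstrator's successes. Hiding the example can then prompt a minority to copy everything, failures included, which resembles forgetting in the averages, so each person's strategy needs classifying first.

Your trainees, however, earn points for matching all six wells. Exact copying is the assigned job and produces no errors. Calculate each trainee's mean number of missed wells, compare the groups, and report the difference with a confidence interval as the cost of working from memory.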